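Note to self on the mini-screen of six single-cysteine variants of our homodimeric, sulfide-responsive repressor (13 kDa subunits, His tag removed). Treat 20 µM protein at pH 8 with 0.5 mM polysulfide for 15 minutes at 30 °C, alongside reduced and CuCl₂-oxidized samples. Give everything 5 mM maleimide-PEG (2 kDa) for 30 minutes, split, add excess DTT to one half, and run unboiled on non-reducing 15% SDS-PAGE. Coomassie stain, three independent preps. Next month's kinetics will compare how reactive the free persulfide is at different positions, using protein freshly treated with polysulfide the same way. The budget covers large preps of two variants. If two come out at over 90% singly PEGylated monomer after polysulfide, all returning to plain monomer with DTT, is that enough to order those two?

A single PEG that comes off with DTT tells me it is attached through a sulfur-sulfur bond. A free persulfide would give that result, but my kinetics need the persulfide to exist before any maleimide is added, and the gel only shows what is there afterwards.

Unreacted thiol cannot explain the result, because its thioether adduct would survive DTT, as the reduced control should confirm. Lysine labelling at pH 8 would survive too. PEG distorts migration, but the controls should make one addition recognisable on a 13 kDa subunit. An ordinary disulfide dimer should stay dimeric, and even simple cleavage during labelling would release half its subunits as thiols that label irreversibly.

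A dimer bridged by three or more sulfurs is harder to dismiss, and it is a plausible product for a sulfide-sensing homodimer. I never remove the 0.5 mM polysulfide. Maleimide is in tenfold excess, but its reaction with sulfide and polysulfide can transiently generate PEG-bearing thiols and persulfides. These, or residual sulfide, could open a bridge, with maleimide trapping the released ends. Both subunits could then finish as singly PEGylated, DTT-reversible monomers. Trapping could likewise drain an equilibrium that mostly favours bridged protein. My copper control contains no polysulfide, so it would miss this, and three preps would simply reproduce it. Separately, a cysteine carrying a longer sulfur chain would look just like a persulfide on this gel.

I do not know that either is happening, but either could turn my comparison of positions into a comparison of different chemical species. Omitting PEG from a lane could reveal dimers, though it would not count sulfurs. Intact mass addresses both and needs only screening quantities.

I am confident the gel alone is not enough, so I will use it to shortlist the two and hold the order. I will treat each as planned, take an aliquot without maleimide, rapidly acidify and desalt it, and compare its intact mass with the reduced protein. I will order only if monomer at plus 32 Da dominates, with little bridged dimer or longer-chain product.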